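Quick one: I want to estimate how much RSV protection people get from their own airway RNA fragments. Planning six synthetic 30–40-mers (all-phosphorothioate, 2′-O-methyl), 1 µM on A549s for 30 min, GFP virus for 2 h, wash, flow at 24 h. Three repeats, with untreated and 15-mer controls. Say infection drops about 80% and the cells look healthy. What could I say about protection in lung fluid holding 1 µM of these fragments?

Let's draw the two molecules side by side. The airway fragment has an ordinary phosphodiester backbone and mostly unmodified sugars. Ours has sulfur at every linkage and a methyl on every sugar. We added those for stability, but phosphorothioate also makes oligonucleotides bind proteins much more strongly, often by orders of magnitude. Long phosphorothioate oligonucleotides can block viral attachment and entry largely regardless of sequence, acting as sticky polyanions on viral or cell-surface proteins.

Is that enough to explain 80%? Easily. We have 30–40-mers at 1 µM, added just before the virus, and this class of molecule can inhibit entry at submicromolar concentrations. The 2′-O-methyl groups don't remove that property. Healthy cells argue against toxicity, but fit an entry block perfectly well. Our 15-mer won't settle it either, because the backbone effect itself depends on length and is weak in short oligonucleotides. Six active long sequences and an inactive short one are just what we'd expect from the chemistry alone.

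Then we have the fluid. Natural fragments face RNases, and those that survive are often bound to proteins or enclosed in vesicles. A total of 1 µM could therefore mean far less free RNA at the cell surface, widening the gap further.

So we could say that these modified oligonucleotides inhibit RSV in A549 cells, but we couldn't infer 80% protection, or any particular protection, in lung fluid. Most likely the backbone supplies much of the effect, and natural fragments at 1 µM would do much less, possibly nothing. To find out, we should titrate the same sequences as phosphodiester RNA, check that they remain intact, and include length-matched scrambles in both chemistries. Then we can test airway fluid with and without RNA depletion, adding native fragments back, ideally on differentiated airway cultures.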